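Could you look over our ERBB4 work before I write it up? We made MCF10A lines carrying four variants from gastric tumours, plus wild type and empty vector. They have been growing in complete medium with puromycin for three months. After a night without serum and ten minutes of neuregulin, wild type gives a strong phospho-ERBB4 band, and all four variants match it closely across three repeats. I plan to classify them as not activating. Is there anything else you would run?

Yes, I would measure phosphorylation after prolonged EGF withdrawal. Activating variants can match wild type in your short assay, however clean the repeats, so these four are still undetermined.

1. Thaw early passages and check expression, since wild-type ERBB4 can fade over three months despite selection. Add S303F as a known activating control.
2. Plate all lines sparsely in complete medium. The next day, day 0, wash and change to EGF-free medium, retaining 10% serum and the other supplements.
3. Maintain each line with and without 50 ng/mL neuregulin-1β, feeding on one schedule.
4. On day 8, blot for phospho-ERBB4, total ERBB4 and a loading control. Divide each phospho/total ratio by the corresponding wild-type ratio, and report total receptor too.
5. In parallel, seed 2,000 cells per well in 96-well plates with the same media. Calculate day 8 viability over day 0, relative to wild type.

Call a variant activating if its phosphorylation is reproducibly higher, ideally with extra growth. There is no established fold-change cutoff. Negatives are informative only if S303F stands out, and even then I would retest them in IL3-deprived Ba/F3 cells, since variants often score in just one model.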